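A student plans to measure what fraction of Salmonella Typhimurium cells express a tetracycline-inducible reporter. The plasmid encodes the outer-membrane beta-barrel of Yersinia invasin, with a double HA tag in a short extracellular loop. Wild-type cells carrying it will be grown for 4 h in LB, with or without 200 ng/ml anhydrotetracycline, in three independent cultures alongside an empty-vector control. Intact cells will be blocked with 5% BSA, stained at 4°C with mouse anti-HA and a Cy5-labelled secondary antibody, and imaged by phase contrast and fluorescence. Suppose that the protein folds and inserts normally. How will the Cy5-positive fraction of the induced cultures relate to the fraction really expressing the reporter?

The Cy5-positive fraction will fall far below the expressing fraction, and may be barely above the empty-vector control.

Correct insertion does not guarantee that an antibody can reach the tag. A short loop holds it within a few nanometres of the membrane, while wild-type Typhimurium carries a dense coat of O-antigen chains extending roughly tens of nanometres. IgG penetrates this layer poorly, so most expressing cells will look negative. Replicates and uninduced controls cannot distinguish this masking from failed induction.

The student should use a strain lacking O-antigen, such as a wbaP mutant. An anti-HA western blot alongside surface staining of both strains would separate expression from accessibility.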